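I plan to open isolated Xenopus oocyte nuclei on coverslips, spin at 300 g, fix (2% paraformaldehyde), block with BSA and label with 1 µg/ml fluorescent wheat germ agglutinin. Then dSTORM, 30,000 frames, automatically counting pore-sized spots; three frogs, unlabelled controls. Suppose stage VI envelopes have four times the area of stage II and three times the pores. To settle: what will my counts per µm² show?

Counts per µm² measure density, so they depend on pore number divided by envelope area. Three times the pores spread over four times the area gives three quarters of the density.

Wheat germ agglutinin binds GlcNAc, so could other glycosylated structures inflate the counts? Unlabelled controls would not reveal them. However, nucleoporins are heavily modified with O-GlcNAc and are the dominant target on an isolated oocyte envelope, where pores are packed at roughly tens per µm². Opening the nucleus removes most soluble material, and the size criterion rejects diffuse staining and large debris. To erase the difference, stage VI would need about one extra false spot for every three real pores, which is implausible on this preparation. A small background at both stages would barely move the ratio.

Allowing for scatter among the three frogs, **stage VI should show about 75% of the stage II count per µm²**, a fall of about 25%, even though each nucleus has three times as many pores.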